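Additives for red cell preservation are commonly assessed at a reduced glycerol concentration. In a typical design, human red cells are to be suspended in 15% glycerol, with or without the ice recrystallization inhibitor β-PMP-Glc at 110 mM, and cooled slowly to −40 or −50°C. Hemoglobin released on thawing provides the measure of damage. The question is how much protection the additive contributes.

Although it is customary to keep cells cold and work quickly, this additive loses its benefit when samples are frozen immediately or held briefly on ice. Only about one cell in five then survives. A short incubation at room temperature raises that to about one in two, compared with roughly one in three for glycerol alone. Extending the wait to 30 minutes reduces survival again. Start a timer at mixing, stagger the tubes to equalize exposure, and give every sample and matched control 5–10 minutes at room temperature before cooling.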